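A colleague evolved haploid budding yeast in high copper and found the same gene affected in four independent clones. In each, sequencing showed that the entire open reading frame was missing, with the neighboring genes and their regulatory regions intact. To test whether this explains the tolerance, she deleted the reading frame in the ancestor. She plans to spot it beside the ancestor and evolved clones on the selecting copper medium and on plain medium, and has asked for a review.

Her design is sound. A knockout can misrepresent evolved alleles when they are stops, frameshifts or start losses, because the remaining sequence may still supply some function. Her clones have lost the whole coding region, so nothing remains to make a shortened or altered protein. Complete loss is the very change she needs to test.

She should go ahead with tenfold dilutions on both media. If the deletion matches the evolved clones on copper, she can conclude that losing this gene is sufficient for their tolerance.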